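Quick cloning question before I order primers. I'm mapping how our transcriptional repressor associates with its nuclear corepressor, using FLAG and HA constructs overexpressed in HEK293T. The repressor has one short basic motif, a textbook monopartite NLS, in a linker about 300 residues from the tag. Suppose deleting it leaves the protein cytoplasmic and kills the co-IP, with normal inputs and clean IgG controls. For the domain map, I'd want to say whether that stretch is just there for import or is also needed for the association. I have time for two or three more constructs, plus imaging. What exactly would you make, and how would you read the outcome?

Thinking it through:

What would the lost co-IP mean? The mutant may lack a contact, or it may be able to bind but never meet its partner. So I need to restore import without restoring the motif.

Would adding the SV40 NLS settle it? Not quite. It is another short basic stretch. If the corepressor recognizes a basic patch, SV40 could replace the contact along with import. I would then wrongly call the motif import-only. Does placing it 300 residues away help? It makes mimicry less likely, but a flexible chain could still bring it within reach. A chemically different signal is a cleaner test. The hnRNP A1 M9 sequence uses transportin and has no basic cluster.

Could M9 itself mislead me? It can shuttle, and any fusion might obstruct binding. That calls for a matched wild type and imaging.

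I would therefore make three constructs, with each added signal beside the tag. They are the deletion with M9, the wild type with M9, and the deletion with SV40. Run them alongside your existing pair. Confirm nuclear localization before reading any co-IP, and treat lysates with Benzonase, since basic motifs can associate through nucleic acids.

If both nuclear deletions recover the co-IP, I would conclude with good confidence that the stretch serves import and is dispensable for association. Rescue by M9 alone supports that too. If neither recovers it while wild type with M9 binds, the stretch is probably needed beyond import, though that does not prove direct contact. If only SV40 rescues despite similar nuclear levels, and wild type with M9 binds, I would map it as a likely basic element needed for association.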